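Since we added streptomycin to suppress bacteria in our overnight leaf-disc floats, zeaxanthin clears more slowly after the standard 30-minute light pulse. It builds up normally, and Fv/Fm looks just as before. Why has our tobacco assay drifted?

The streptomycin is the likeliest cause, and I'd take it out. Normal build-up with slower clearance points to reduced zeaxanthin epoxidation. Streptomycin can cause this in tobacco even after a mild pulse that leaves Fv/Fm the same as in untreated leaves. It inhibits chloroplast translation, including the D1 synthesis needed for photosystem II repair. The epoxidase is nuclear-encoded and doesn't seem to be inhibited by the drug directly, but it may slow down when repair is blocked, before any extra damage shows in fluorescence. That link is uncertain, so confirm the cause in your own discs.

To check, float discs from the same leaves overnight on your original medium, with streptomycin, or with lincomycin at about 1 mM, which also blocks chloroplast translation. Use at least four plants, more if they vary much, since the effect can be modest, and match the pH. Streptomycin usually comes as the sulfate, so include a matched potassium sulfate control too. Freeze discs at the end of the pulse and after 15, 30, 60, 120 and 240 minutes in your usual recovery light, measuring Fv/Fm on parallel discs. Compare zeaxanthin as a fraction of violaxanthin plus antheraxanthin plus zeaxanthin.

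If both antibiotics slow clearance, blocked translation is the likely explanation. If only streptomycin does, suspect a separate effect of that drug, especially if lincomycin depresses Fv/Fm recovery at least as much. If sulfate alone does it, look at the salt load. Should even the original medium now give slow clearance, check recovery temperature and light, and whether discs are sinking or waterlogged, since epoxidation needs oxygen.

For routine work, you can probably manage without antibiotics. Rinse the leaves well, cut with an ethanol-cleaned borer, and float on sterile, sugar-free medium in fresh dishes. If bacteria persist, shorten the float or try cefotaxime at about 100 mg/L, validated against untreated discs first. Use zeaxanthin clearance for that comparison, because matching Fv/Fm doesn't show that the xanthophyll cycle is unaffected. Keep the clearance rates collected with streptomycin separate from your earlier data, as a simple correction factor wouldn't be reliable.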